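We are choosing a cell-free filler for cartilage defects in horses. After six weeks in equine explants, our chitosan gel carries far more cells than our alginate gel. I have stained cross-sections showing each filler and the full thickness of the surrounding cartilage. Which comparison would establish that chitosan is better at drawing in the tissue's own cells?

Ranking fillers by cell count is customary, but it can reward tissue damage. Over weeks in culture, cartilage can shed its surface, apparently letting chondrocytes escape onto nearby material.

On coded slides, pair each count with an erosion score covering the whole articular surface, from 0 for smooth to 3 for completely lost. Compare the gels both overall and within shared scores. Chitosan's advantage is more convincing if its cartilage is equally or less eroded. Greater erosion points toward release.

The evidence is correlational and inconsistent across laboratories, so test the relationship in several horses.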